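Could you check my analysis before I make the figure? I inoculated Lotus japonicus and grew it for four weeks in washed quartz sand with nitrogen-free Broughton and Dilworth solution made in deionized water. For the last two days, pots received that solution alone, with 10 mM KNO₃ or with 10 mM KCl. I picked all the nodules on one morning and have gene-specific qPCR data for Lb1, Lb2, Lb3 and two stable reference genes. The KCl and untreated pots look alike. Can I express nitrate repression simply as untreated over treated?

Yes, use that ratio. It understates repression when control plants receive a little nitrate, because even 0.5 mM, which allows nodulation, can lower leghemoglobin transcripts. Your plants grew on nitrogen-free solution and your controls stayed on it, so there was no background nitrate to depress the baseline.

Normalize each gene's efficiency-corrected quantity to the geometric mean of your two references. Then divide untreated by treated expression, gene by gene, and plot the fold repression with confidence intervals from your biological replicates. You need no correction and no additional group.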